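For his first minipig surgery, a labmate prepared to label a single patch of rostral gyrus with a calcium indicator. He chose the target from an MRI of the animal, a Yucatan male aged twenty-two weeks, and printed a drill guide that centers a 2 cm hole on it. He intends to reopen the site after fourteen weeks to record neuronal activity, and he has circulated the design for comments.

Shift the guide laterally so that the target falls in the hole's medial half, with room for the objective and clearance from the sagittal sinus and its veins. Over fourteen weeks, this growing skull is likely to cover the lateral cortex. Medial cortex tends to remain accessible, whereas a central target is a gamble. Map the vessels when injecting. Should the patch be missing later, follow them to the lateral edge and uncover that cortex before doubting the indicator. The necessary offset is unmeasured, so note the target's distance from the rim on both days.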